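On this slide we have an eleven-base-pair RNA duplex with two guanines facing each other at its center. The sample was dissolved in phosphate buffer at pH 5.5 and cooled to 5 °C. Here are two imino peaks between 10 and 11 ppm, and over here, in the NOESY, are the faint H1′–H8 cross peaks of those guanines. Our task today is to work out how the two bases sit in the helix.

You would normally call faint peaks anti and count two bonded iminos. But these guanines can alternate between syn–anti and anti–syn, which broadens away the strong syn peak, and cold acid keeps even an exposed imino visible. So begin with an exchanging Hoogsteen pair that has just one bonded imino. To test it, replace one guanine with N1-methylguanosine, which takes the syn position, and look for its C8 about 4 ppm downfield of anti values. Trust that analogue only if the exposed imino disappears while the others hardly shift.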